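A fluorescent, non-infectious virus particle with no envelope protein ought to slide past bacteria built to bind that protein. Yet it can stick, probably through sugars on its other proteins, and deducting this signal understates true capture. Removing the ingredient of interest does not necessarily remove every route to a signal.

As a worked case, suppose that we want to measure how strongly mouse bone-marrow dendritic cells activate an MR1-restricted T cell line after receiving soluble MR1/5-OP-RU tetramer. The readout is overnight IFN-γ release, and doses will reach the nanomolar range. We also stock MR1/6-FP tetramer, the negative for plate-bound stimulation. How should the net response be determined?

The tempting blank is again a near copy of the test reagent, offered to living cells that may react to more than the intended difference. Here 6-FP tetramer stands where the envelope-free particle stood. If it stimulates, subtraction will flatten the curve or bend it downward, falsely suggesting high-dose inhibition.

With human monocyte-derived dendritic cells and one clone, MR1/6-FP can stimulate at high concentrations despite being silent on plates. Whether mouse cells do this must be checked. Moreover, whereas a competing sugar quiets the particle blank, this upturn has no known cause to target.

Define background, therefore, as dendritic cells and T cells without reagent. Titrate both tetramers from well below 0.1 pM to the highest intended dose, and draw two curves. Measure the net response above that background, at unsaturated doses where the 6-FP curve has not begun to climb.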